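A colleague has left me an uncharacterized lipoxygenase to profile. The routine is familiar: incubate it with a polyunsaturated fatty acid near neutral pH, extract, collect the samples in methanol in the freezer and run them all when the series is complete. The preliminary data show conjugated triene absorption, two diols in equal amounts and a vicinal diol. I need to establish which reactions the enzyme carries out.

What would give that set of diols? Hydrolysis of an allylic epoxide would, and I cannot assume that hydrolysis has finished. Leukotriene A4 lasts seconds in buffer, but part of the 15,16-epoxytriene from α-linolenic acid apparently persists through half an hour at neutral pH and an ether extraction. Left in methanol, it slowly becomes a 1:1 pair of 9-methoxy-16-hydroxy compounds. Nobody has to intend a trapping reaction for this to happen.

So I should analyze each extract promptly, using little acid and no heat. Anything that must wait belongs in dry acetonitrile under argon at −80°C, with a portion in methanol as a comparison. I will look for an equal methoxy pair that grows only in methanol. This needs GC/MS of the silylated methyl esters, before and after hydrogenation, since UV cannot distinguish adducts from triene diols. For older methanol samples, I must add adducts to hydrolysis diols or I will underestimate epoxide formation.

The longer lifetime is inferred from one enzyme system, and my epoxide might hydrolyze completely. Comparing fresh and stored portions will also check the untested acetonitrile precaution.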